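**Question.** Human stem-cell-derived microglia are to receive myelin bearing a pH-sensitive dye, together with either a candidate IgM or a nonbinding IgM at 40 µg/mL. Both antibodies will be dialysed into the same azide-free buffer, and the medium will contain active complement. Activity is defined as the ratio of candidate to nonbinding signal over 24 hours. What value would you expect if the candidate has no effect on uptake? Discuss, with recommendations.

**Model answer.** Preservative toxicity can be dismissed because both antibodies are dialysed into azide-free buffer.

The definition of activity, though, lets an added substance stand in for the undisturbed state. An agent chosen to lack one property may retain others, and whatever it does to the response appears, inverted, in the score.

The stand-in here is the nonbinding IgM, so an inactive candidate scores 1 only if that IgM is also inactive. In BV-2 cells and primary microglia, control IgM can lower 24-hour myelin uptake. The evidence is narrow and the mechanism unresolved, so the same behaviour in stem-cell-derived cells is a possibility to test. A reduction of 20% would give 1/0.8, or 1.25, and the candidate would be misclassified as a stimulator.

Each plate should therefore carry vehicle wells (V), with cells and myelin, as well as candidate (T) and control (C). After background subtraction, compute T/V, C/V and T/C within each of at least three independent experiments, and build confidence intervals from the log ratios. C/V tests whether the control is inert in these cells. An inactive candidate should give T/V near 1 whatever the control does. Stimulation requires the T/V interval to exceed 1, and specific stimulation requires that of T/C as well.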